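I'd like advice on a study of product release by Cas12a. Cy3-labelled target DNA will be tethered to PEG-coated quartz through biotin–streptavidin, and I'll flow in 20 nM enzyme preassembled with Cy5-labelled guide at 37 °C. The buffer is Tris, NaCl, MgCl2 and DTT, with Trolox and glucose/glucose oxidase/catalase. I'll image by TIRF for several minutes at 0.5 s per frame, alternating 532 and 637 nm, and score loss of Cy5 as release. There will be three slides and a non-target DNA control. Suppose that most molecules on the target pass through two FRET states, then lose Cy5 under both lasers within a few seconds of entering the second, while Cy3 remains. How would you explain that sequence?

I start with what Cas12a normally does. It forms an R-loop, cuts the non-target strand, rearranges to cut the target strand, and then lets go of the PAM-distal fragment while holding the PAM-proximal one. With magnesium at 37 °C, these steps take roughly seconds to tens of seconds, which suits half-second frames and a movie of several minutes.

Could Cy5 simply be bleaching? Its disappearance under 637 nm excludes a mere drop in FRET, but a bleached dye would look the same. With Trolox and oxygen scavenging, at the modest power needed for these frames, I'd roughly expect Cy5 to last a minute or several. Against a dwell of about three seconds, a 100-second lifetime accounts for only about 3% of losses. Bleaching would have to be some thirty times faster, and wait for the second state, to explain the pattern. Higher FRET could increase Cy5 excitation, but probably only by a small factor given that it is already excited directly. I could measure this small correction with calcium replacing magnesium, since the non-target control won't hold Cy5 long enough.

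I also wonder whether the scavenger acidifies the buffer, but over several minutes in a fresh, closed, adequately buffered channel, the drift should be small and wouldn't produce an ordered sequence in each molecule.

I would read this as binding and stepwise cleavage followed by product release. The two FRET states most likely represent conformations before and after non-target-strand cleavage, with the second poised for target-strand cutting, although FRET alone doesn't fix those assignments. Cas12a and its guide then leave with the PAM-proximal fragment, while Cy3 stays on the tethered stub. This implies that both biotin and Cy3 are PAM-distal, which I'd confirm against the construct. The final dwell includes the second cut as well as dissociation, so it is an upper limit on the release time itself.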